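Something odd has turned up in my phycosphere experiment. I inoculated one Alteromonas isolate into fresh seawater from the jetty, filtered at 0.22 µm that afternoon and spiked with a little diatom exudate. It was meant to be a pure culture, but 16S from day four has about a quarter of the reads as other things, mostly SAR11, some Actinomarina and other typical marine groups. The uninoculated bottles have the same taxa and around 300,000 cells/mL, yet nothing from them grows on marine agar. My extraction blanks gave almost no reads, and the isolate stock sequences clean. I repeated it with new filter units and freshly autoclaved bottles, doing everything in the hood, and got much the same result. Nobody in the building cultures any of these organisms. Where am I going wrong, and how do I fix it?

Your technique is probably fine: the bacteria are coming through the filter. Fresh 0.22 µm filtrate of coastal seawater often holds roughly a tenth of the original cells, and they can grow. SAR11 and Actinomarina are small enough to pass and won't grow on marine agar, which fits your controls.

Filter the seawater, then autoclave it in polycarbonate bottles, cool it and shake to re-aerate. Add the exudate afterwards, filtered at 0.1 µm. If precipitation or the natural organic background is a problem, use artificial seawater. If you need unheated natural water, filter twice at 0.1 µm, though a few cells may still pass.

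Before repeating, incubate uninoculated medium with and without exudate for a week, checking by SYBR Green cytometry rather than plating, with the threshold low enough to catch dim cells. Growth only with exudate would implicate that too. Treat the existing runs as mixed communities, since the other cells may have consumed exudate.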